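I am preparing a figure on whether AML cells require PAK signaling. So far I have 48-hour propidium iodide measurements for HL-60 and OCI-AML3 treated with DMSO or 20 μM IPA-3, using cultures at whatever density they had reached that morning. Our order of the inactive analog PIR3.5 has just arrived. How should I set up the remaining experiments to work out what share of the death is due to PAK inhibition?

The natural first move is to add a PIR3.5 arm and call any extra death with IPA-3 the PAK-dependent share. That presumes equal side effects, and HL-60 is a poor place to presume it. At your dose and duration, the analog may wipe out most of the culture while IPA-3 kills only about a third. This behavior is unexplained and thinly documented, so start by checking it.

1. Choose one seeding density. In both lines, compare DMSO with 5, 10 and 20 μM of each compound for 48 hours. A pass in OCI-AML3 does not carry over to HL-60.

2. Keep PIR3.5 as a comparator only where its death rate stays close to DMSO. There it weighs against common redox damage without establishing specificity. Elsewhere, show its toxicity separately and draw no conclusion from it about how IPA-3 works. Build your case on a chemically unrelated PAK inhibitor and genetic depletion.

3. Check what 20 μM delivers, because your sparser cultures may have received more per cell and the two lines may accumulate it differently. Record unstained cells on the cytometer one hour after dosing, using 405 nm excitation and 450 nm emission. Divide the rise in mean fluorescence over untreated cells by the cube of cell diameter. Stay with propidium iodide for viability, as it avoids this channel.

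4. Collect lysates at two hours, ahead of the PAK loss that accompanies death. Normalize phospho-PAK2 Ser141 and phospho-cofilin Ser3 to their total proteins. Phospho-stathmin Ser16 is a poor reporter here. See whether dephosphorylation tracks killing, allowing for half-maximal doses from 5 to above 20 μM.

5. Blot depleted cells for phospho-PAK. A large drop in total PAK2 can barely dent its active pool, so survival would not rule out dependence.

Parallel dose curves are only suggestive. Your legend can credit PAK once a separate perturbation achieves similar inhibition and reproduces the death.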